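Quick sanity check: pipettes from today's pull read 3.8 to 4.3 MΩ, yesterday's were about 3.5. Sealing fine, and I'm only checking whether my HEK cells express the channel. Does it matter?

No, that is normal variation between pulls, and 3.8 to 4.3 MΩ is fine for checking expression in HEK cells. Your series resistance may be slightly higher, but that won't change whether you see the current. Leave the puller settings alone and carry on patching.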